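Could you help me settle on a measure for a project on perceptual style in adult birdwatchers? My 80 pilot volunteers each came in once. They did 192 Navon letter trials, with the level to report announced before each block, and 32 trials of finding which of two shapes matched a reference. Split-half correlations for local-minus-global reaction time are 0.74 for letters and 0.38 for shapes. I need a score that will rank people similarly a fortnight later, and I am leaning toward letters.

I would choose the shapes. Retest correlation is approximately stability × √(reliability₁ × reliability₂), and stability, the agreement between error-free scores across visits, depends heavily on the task. With an announced level, expect retest around 0.3 to 0.4, probably because the day's state boosts agreement between halves and then passes. Undirected matching may reach 0.6 to 0.7, even when scored by reaction time.

Your 0.38 corrects to 0.55 by 2h/(1+h), where h is the split-half correlation. With at most eight trials per median, that is too uncertain to be a ceiling.

Evidence for matching reaction times is thin, so test your version:

1. Interleave your 32 single-match trials with 32 free-choice trials.
2. Score median correct local minus global time on the former, and mean choice (global +1, local −1) on the latter. Check that they correlate.
3. Run both tasks twice, a fortnight apart, and bootstrap participants for split-half and retest intervals.
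4. Solve the equation for stability.

If the shapes' retest equals or exceeds their low split-half, keep the score and add trials.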